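A retentostat is meant to keep yeast alive and making protein while barely growing. Cultures enter it from a slow continuous culture, and a longer wait there can leave them needing more maintenance sugar and surviving less well, although all had reached nominal steady state. The reason is unknown.

Now take B16F10 melanoma cells, injected into mice to grow tumours. Equal numbers of living cells should be equivalent, but those from overcrowded dishes give smaller or fewer tumours, probably having shifted toward slower growth. Both preparations pass inspection while concealing a difference acquired earlier.

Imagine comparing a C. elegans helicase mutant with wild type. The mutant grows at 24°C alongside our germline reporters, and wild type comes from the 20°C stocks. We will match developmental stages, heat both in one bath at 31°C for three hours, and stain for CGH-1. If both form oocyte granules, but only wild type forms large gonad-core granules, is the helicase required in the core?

Notice that the groups become comparable only when the test begins. A shared bath cannot undo separate lives, because physiology lags behind a change of surroundings. Rearing temperature corresponds to the yeast's wait and the cells' crowding, and here it is entangled with genotype. We could award the helicase a function that belongs to the incubator.

The analogy cannot give the direction, but that is known. Even wild-type worms raised at 24°C almost never form large core granules, perhaps because they acclimate, though their oocytes still respond. Our supposed phenotype therefore needs no mutation. Raise both strains fed at 20°C from hatching, record the actual temperature, and heat them 18–20 hours after mid-L4. Consider the helicase only if the difference survives, with roughly 85% or more of wild-type cores showing large granules.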